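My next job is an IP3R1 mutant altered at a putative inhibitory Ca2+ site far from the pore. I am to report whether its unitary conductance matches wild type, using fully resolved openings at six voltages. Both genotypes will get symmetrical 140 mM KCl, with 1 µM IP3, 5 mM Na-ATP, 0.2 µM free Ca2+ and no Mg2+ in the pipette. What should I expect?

A small voltage offset won't matter, since six voltages let me take a slope. I do pause over comparing genotypes with a regulator at saturation, which can make differently regulated proteins look identical. This much free ATP can wipe out the visible difference in high-Ca2+ inhibition between such a mutant and wild type.

To mislead me, though, it would have to hide the quantity I am reporting. It conceals a difference in the fraction of time spent open, whereas I need the current through a channel that is already open. A gating defect could go entirely unseen without changing my answer.

Given the site's distance from the pore, I expect matching conductances. I'll use the solution as written, which should give plenty of openings, fit current against voltage for each patch, and compare the slopes.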